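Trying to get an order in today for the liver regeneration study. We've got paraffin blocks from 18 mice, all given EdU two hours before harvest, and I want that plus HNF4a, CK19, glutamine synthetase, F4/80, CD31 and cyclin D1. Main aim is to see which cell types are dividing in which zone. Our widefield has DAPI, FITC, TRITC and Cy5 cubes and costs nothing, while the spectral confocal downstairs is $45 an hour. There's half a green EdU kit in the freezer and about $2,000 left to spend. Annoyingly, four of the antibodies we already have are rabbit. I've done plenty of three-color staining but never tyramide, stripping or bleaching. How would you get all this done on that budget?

I'd split this into small panels on serial sections and use the free widefield. Your question needs EdU, a cell type marker and a zonal landmark together, so you can avoid tyramide, stripping and the confocal.

Put DAPI, green EdU and glutamine synthetase (GS) in TRITC on every slide. Use Cy5 for HNF4a, CK19, F4/80, CD31 or cyclin D1, one per section. The rabbit antibodies then never meet, provided GS comes from another species. If yours is rabbit, buy a mouse monoclonal, ideally conjugated to a 555 dye to avoid background from endogenous mouse IgG. That makes 90 sections, or 36 slides with two or three per slide separated by a hydrophobic pen. Cut at 4 microns and take spares.

Today, order the GS antibody if needed (roughly $450), cross-adsorbed 647 secondaries for your primary hosts ($400), and retrieval buffer, slides and mountant ($250). At 50 to 100 microliters per section, you need up to 10 mL of click cocktail. If the kit falls short, buy 488 azide, copper sulfate and sodium ascorbate (about $300). That leaves around $600 for a replacement antibody. Check that your CD31 is validated for paraffin, since the common rat clone MEC13.3 performs poorly there.

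Pilot on one block, including a no-primary control. Start with 20 minutes of heat retrieval in citrate pH 6, or Tris-EDTA pH 9 where the datasheet specifies it. Permeabilize, click for 30 minutes, block, and apply primaries overnight at 4°C, then secondaries at 1:500 for an hour. Make the ascorbate fresh, and replace the kit's additive if it has browned. Liver autofluoresces in green, but EdU usually stands well clear.

In QuPath, score the EdU-positive fraction of each cell type by relative distance between GS-positive central veins and portal tracts. Check macrophage and endothelial calls by eye, because their nuclei sit close together in sinusoids. Book the confocal only if those remain ambiguous.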